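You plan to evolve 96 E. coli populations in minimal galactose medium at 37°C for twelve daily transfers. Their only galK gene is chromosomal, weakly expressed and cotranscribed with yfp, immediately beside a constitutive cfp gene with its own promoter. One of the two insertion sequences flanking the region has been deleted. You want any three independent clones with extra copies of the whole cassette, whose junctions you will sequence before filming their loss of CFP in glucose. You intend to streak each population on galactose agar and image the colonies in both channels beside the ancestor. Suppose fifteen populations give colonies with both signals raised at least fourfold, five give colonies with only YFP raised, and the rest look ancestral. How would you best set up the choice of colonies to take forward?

The two colors separate the main ways of making more GalK. A stronger promoter should raise YFP and leave CFP alone, whereas extra copies of the whole cassette should raise both. The five populations with only YFP raised therefore probably carry promoter mutations, or possibly amplifications that omit cfp. Neither would serve for filming CFP loss.

Could both signals rise without extra copies? Colonies that grow better on galactose are thicker and can look brighter, but the YFP-only colonies presumably grow better too, and their CFP has stayed put. Transcription running from one reporter into the other would need the right orientation and enough strength to quadruple the output of an already active gene. Amplification is a much easier route to that result. Sequencing the junctions, which I am doing anyway, should expose an impostor before any filming, so a separate copy number screen would add little.

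Deleting one insertion sequence makes the first duplication rarer, but duplications can still form through other repeats or with little homology. Once one exists, recombination between the long copies changes their number far more often than point mutations arise. Fifteen positive populations out of 96 is thus believable. The same recombination makes the arrays unstable, although streaking on galactose maintains selection, and a few dim sectors would be expected in a real amplification.

A fourfold threshold will miss simple duplications, and some ancestral-looking populations may contain rare amplified cells. That would matter if I were estimating how often amplification evolves. I need any three clones, and I have five times that many candidate populations. Independence mainly requires that I avoid colonies from the same population, which are probably siblings, and different junctions would confirm separate origins.

I am confident that the planned screen is sufficient. I will pick one well-isolated colony, bright in both channels, from each of three different populations among the fifteen, grow them in galactose for freezing and junction sequencing, and move them to glucose when filming begins.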